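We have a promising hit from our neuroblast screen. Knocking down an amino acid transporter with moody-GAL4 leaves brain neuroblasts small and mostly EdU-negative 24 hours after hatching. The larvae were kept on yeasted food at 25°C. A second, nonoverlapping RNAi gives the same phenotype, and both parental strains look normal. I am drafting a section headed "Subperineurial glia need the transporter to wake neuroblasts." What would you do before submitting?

I would count the cells your driver reaches before keeping that heading. In brains this young, moody-GAL4 is also active in close to half of neuropil glia, roughly 15 cells per hemisphere. Your phenotype could originate there, at the surface, or in both places. The two RNAi lines share the driver, so their agreement cannot distinguish these possibilities.

1. Raise moody-GAL4, UAS-histone-RFP larvae on yeasted food at 25°C and fix them at 24 hours. The expected proportions have little replication behind them, so your own counts matter.
2. Stain for Repo and image entire hemispheres, expecting about 95–100 glia in each. Keep nerve cord counts separate.
3. Assign subtypes from position and morphology before viewing RFP.
4. Divide labeled by total nuclei within each subtype for coverage. Divide labeled subperineurial nuclei by all labeled nuclei for specificity.
5. If the overlap appears, write that the transporter is required in moody-GAL4-expressing cells, including subperineurial glia and some neuropil glia.

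To support your original heading, spare neuropil glia with a verified GAL80 line and test whether reactivation still fails.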